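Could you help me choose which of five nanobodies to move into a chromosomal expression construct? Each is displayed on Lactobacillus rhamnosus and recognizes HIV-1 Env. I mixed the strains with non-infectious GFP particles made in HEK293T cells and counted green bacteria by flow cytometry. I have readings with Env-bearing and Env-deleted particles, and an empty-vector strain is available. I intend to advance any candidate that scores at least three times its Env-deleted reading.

Repeat the binding before rejecting anything. Env-deleted particles can stick to lactobacilli more than Env-bearing ones do, probably through producer-cell glycoproteins binding bacterial lectins, so good candidates could miss your cutoff.

Add 50 mM methyl-α-D-mannopyranoside to PBS with 2% BSA. Test both particle stocks, matched by p24, on every strain with and without this competing sugar. Expect background to fall roughly fivefold while capture holds, but confirm this, since the evidence covers one strain. Then rank candidates by display minus empty-vector signal, using Env-bearing particles in sugar.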